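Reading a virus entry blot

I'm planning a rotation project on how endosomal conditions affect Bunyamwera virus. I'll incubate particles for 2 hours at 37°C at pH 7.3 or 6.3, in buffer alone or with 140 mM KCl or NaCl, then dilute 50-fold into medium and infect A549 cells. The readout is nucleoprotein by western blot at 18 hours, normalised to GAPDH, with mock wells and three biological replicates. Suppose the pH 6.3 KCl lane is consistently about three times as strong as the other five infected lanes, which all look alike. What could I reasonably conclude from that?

The detail to check is the 50-fold dilution, because it determines whether you have treated only the virus or the cells as well. Diluting 140 mM KCl adds about 2.8 mM potassium to medium that already contains roughly 5 mM. That is a modest rise, and the pH 7.3 KCl sample carries over exactly the same amount without giving a stronger band. The medium also neutralises the small volume of acidic buffer, which the other pH 6.3 samples share. Carryover therefore doesn't explain your pattern.

The remaining comparisons are informative. Buffer alone at pH 6.3 shows that mild acidity is insufficient, and KCl at pH 7.3 shows that potassium alone is insufficient. NaCl at pH 6.3 matches chloride, ionic strength and osmolarity, so the effect depends on having potassium rather than sodium. A consistent threefold difference across three biological replicates is well within what a normalised western can resolve.

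You could reasonably conclude that mildly acidic pH and high potassium act together on the particles, leaving them better able to establish infection, with about three times as much nucleoprotein at 18 hours. Because the treatment precedes contact with cells, this supports the idea that conditions in maturing endosomes prime the virus for entry. The blot measures accumulated protein, so identifying the particular step, such as fusion or uncoating, would be the next part of the project.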